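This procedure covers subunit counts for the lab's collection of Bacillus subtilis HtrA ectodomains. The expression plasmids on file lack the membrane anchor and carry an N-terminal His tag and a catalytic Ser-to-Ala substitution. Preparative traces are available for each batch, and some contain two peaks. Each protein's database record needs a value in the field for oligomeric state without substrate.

1. Revert the catalytic codon, changing nothing else. This step matters most, because the inactivating substitution can raise the subunit count. Refolding existing stocks is no alternative, as the altered residue remains.
2. Purify the revertant and the mutant without denaturant, collecting late peaks too. Gram-positive ectodomains can be monomers, so pooling only an expected trimer could discard the answer.
3. Check the revertant by SDS-PAGE and incubate it with β-casein at 37°C, using 10 µM of each. An intact band and substrate cleavage show that it is fit to measure.
4. Size both at 10, 50 and 200 µM, and from pH 6 to 9, since concentration and acidity can shift assembly.
5. Calculate apparent mass over sequence mass. Flexible monomers run slightly large, so resolve doubtful values by ultracentrifugation.
6. Reinject each peak, because slow exchange can preserve a batch's history.
7. Fill in the field from the wild type alone, listing mutant-only species separately. Evidence for the mutation effect is limited to one homolog, so a mutant that matches in these runs may be used thereafter.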